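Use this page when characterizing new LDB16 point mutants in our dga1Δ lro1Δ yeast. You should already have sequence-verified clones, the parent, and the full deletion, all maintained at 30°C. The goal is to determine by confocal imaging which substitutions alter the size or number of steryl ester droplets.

1. Dilute precultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose, so all strains start alike.
2. **Incubate at 37°C and 200 rpm for 24 hours.** Routine 30°C growth yields so few small droplets that even null mutants seem nearly healthy. Warmer cells accumulate more steryl ester and more droplets, revealing the defect.
3. Confirm viability and stationary phase, because heat sensitivity distorts comparisons.
4. Call an allele normal only if the deletion is clearly defective and the parent has more droplets than at 30°C. Otherwise, you could be overlooking damage.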